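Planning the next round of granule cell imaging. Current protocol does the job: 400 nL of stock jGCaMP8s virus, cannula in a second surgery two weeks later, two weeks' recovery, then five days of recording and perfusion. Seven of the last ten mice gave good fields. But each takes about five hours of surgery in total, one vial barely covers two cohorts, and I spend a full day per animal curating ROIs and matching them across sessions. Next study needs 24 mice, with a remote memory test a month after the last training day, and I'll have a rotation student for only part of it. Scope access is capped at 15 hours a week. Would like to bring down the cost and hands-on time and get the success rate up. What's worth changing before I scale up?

Change the indicator and dose first. Strong jGCaMP8s expression in granule cells can cause seizures, sometimes fatal, typically at weeks six to eight. You currently stop at about five, but the remote test takes you to nine or ten. I'd switch to GCaMP6f, which misses more small events but appears much safer. Pilot 1:3, 1:10 and 1:50 from a stock near 10^13 vg/mL in three mice each, with cannulas, for ten weeks. If you need jGCaMP8s, start at the dilute end, where signal may be marginal.

Neither option is proven safe, and seizures can subside before the final test, so record 24 to 48 hours of video EEG weekly in the pilot, alongside GFP controls. Choose the lowest usable dose without seizures, and freeze single-use aliquots to stretch the vial further.

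In that pilot, try injecting and implanting in one surgery, then waiting four weeks. It should save an hour or more per mouse, but keep two surgeries if fields get worse. Check your three failures too, since missed targeting, bleeding and tissue damage need different fixes.

For curation, use Suite2p with a classifier trained on your existing labels, then ROICaT or CellReg for matching, reviewing only doubtful cases. Validate on an animal you've already curated, and recheck with the new indicator. Granule cells are often silent, so a red nuclear marker helps with matching after a month, as do saved vessel images and reference stacks.

At your current yield, 24 usable mice means about 34 surgeries. Run staggered cohorts of four to six, with groups balanced in each. Include untrained mice at matched expression times, since rising excitability can mimic learning. At an hour per session, six mice take 30 hours over five days, so either shorten sessions or start only two or three weekly, leaving room for remote tests. Give the student habituation and pipeline validation, and keep the surgeries yourself.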